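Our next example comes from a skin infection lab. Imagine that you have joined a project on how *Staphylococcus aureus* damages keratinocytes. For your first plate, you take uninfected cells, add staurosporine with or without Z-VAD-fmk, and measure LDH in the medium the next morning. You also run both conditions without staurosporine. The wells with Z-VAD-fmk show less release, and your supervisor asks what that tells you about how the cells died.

LDH leaks out when membranes fail, and the signal drops when a drug blocks something leading to that failure. So ask whose enzymes are in the well. With staphylococci in the cytosol, you would have to consider their protease staphopain A, which promotes apoptosis-like death and is also inhibited by Z-VAD-fmk.

But these keratinocytes are uninfected, and the ordinary interpretation holds. Subtract each background, divide the inhibitor value by the vehicle value, and take that from one. Tell your supervisor that this protection suggests caspases, allowing as always for host cathepsins and calpains.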